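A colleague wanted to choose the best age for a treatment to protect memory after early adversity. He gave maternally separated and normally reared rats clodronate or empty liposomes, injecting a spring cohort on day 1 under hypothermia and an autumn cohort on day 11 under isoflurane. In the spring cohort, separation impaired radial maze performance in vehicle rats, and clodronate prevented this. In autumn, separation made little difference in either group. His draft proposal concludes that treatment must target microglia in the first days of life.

The choice of age is premature, and the vehicle groups show why. Both underwent the same separation, so if the control injection were inert, both should have shown the deficit. Chance or cohort could explain the mismatch. However, microglia ingest empty liposomes, and very young ones may be changed by them. The early injection may have supplied a second challenge without which separation would have spared maze performance. The proposed window would then reflect sensitivity to the injection.

The proposal needs five changes, of which the first matters most.

1. At each age, include uninjected, saline, empty liposome and clodronate rats under both kinds of rearing. Comparing saline with no injection isolates the procedure, and comparing empty liposomes with saline isolates the particles.

2. Examine microglia roughly 24 hours after saline or empty liposomes at both ages. Record the percentage without branches, which can move while average branching stays level. Treat either an increase or a decrease as a response.

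3. Calculate separated minus normally reared means for every treatment and sex, then test interaction contrasts with confidence intervals. Comparable impairment across the three controls, reduced by clodronate, would justify targeting microglia. Impairment limited to empty liposomes suggests dependence on the vehicle, while impairment limited to the two injected controls suggests dependence on the procedure.

4. Run the ages together, with one anesthetic where feasible, and confirm that the separation effect replicates across vehicle cohorts. At present, age, season and anesthetic are inseparable.

5. Track how long depletion lasts, since cells can return in about a week, and check whether it harms normally reared rats.

A combined challenge is a possibility with little direct evidence behind it, and these groups would test it. Until then, he should state that separation impaired rats given empty liposomes on day 1, that depletion prevented this, and that the impairment may need the liposomes or procedure as well as separation.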